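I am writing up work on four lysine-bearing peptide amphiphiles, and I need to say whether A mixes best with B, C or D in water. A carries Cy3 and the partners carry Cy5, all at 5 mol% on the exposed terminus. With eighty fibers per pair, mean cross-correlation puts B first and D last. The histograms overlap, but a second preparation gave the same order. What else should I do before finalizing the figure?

Your most important remaining experiment is to reverse the dyes. Even at your loading, far from the β-sheet segment, dye placement can change both the mean correlation and its distribution. Each monomer may respond differently, and a repeat preparation simply repeats that bias. Its mechanism is unproven and its size cannot be predicted, so proceed as follows.

1. Make Cy5-A and the Cy3 versions of B, C and D. That gives eight conjugates in all and six co-assemblies.

2. Premix in hexafluoroisopropanol, dry, and redissolve in dilute acid. Add base slowly until circular dichroism (CD) near 220 nm levels off. Work on that plateau, since residual micelles distort the measurements in steps 4 and 5.

3. Compute zero-shift normalized cross-correlation for each fiber and keep six separate histograms. If reversal changes the order, or shifts means by about the gaps between pairs, drop the imaging ranking. Averaging the two versions need not fix it. The pictures can still show self-sorting or large blocks.

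4. Measure CD of unlabeled mixtures across compositions at constant total concentration. Calculate θmix − [xθA + (1 − x)θP], where x is A's mole fraction and θA and θP are the pure signals of A and its partner. Deviations beyond replicate error suggest mixing. Additivity suggests segregation only if the pure signals differ.

5. Dilute unlabeled equimolar copolymers and pure polymers 100-fold into D2O, checking that fibers persist and masses are distinguishable. Track each monomer's fully deuterated fraction by mass spectrometry from minutes to days. Fit f(t) = 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), with a as the fast fraction. Mixed partners approach similar kinetics, while segregated ones stay distinct even if both slow. Among segregated pairs sharing a fast monomer, more slowing of that monomer suggests less segregation.

Report a qualitative order where CD and exchange agree, since neither measures block length. Cite the imaging as support if it survives reversal and matches them.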